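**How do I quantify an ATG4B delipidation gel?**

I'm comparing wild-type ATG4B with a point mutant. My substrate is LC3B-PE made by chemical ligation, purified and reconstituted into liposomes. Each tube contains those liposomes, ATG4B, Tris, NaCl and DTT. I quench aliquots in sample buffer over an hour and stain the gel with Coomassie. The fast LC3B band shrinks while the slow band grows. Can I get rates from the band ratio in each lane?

Yes, the ratio in each unfractionated lane is the right measurement here.

That ratio becomes unreliable in conjugation reactions, where ATG7 and ATP generate soluble AMPylated LC3B that can run at the same position as LC3B-PE. In those assays, you pellet the liposomes, compare equal proportions of pellet and supernatant, and include a control without ATG3. Your substrate was made chemically, and your tubes contain neither ATG7 nor ATP. The intermediate cannot form or be carried over, so you have no need to fractionate.

You can proceed in the usual way.

1. Start both enzymes at the same concentration with the same liposome batch, so that substrate differences don't affect the comparison.
2. Take a zero-time sample, and incubate a tube without ATG4B for the full hour. These establish the starting ratio and show whether the substrate is stable.
3. Quench each aliquot directly in SDS sample buffer and heat it promptly to keep your timing accurate.
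4. Load equal volumes on a gel that separates the two bands cleanly. Use a dilution series to confirm that staining is within the linear range.
5. Subtract local background and calculate **% still lipidated = 100 × fast / (fast + slow)** for every lane. The summed signal should remain roughly constant.
6. Plot that percentage against time and fit the early, linear portion. Divide the magnitude of the slope by 100 and multiply by total LC3B concentration to obtain the cleavage rate.
7. Repeat with independently assembled reactions, and report the mutant's rate relative to wild type with its variability.

If the wild-type reaction is mostly over by your first sample, use less enzyme or sample earlier. The curve may also level off above zero, because any LC3B-PE facing the liposome interior is inaccessible to the protease. That remaining material is still lipidated, and the ratio counts it correctly.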